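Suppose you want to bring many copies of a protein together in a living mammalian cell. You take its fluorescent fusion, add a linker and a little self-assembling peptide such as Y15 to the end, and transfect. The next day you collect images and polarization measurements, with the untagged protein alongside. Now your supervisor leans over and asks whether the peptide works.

If you see an even glow and answer no, you could be wrong in two ways.

The bigger problem is where you put the peptide. As the very last thing in the chain, Y15 can assemble poorly. So move it to the N-terminus, ahead of a short glycine linker, or leave it where it is and add an HA epitope behind it. Yes, an epitope can decide the experiment. We don't know why, and the evidence is narrow, so try all three arrangements on your own protein at comparable expression.

The other problem is trusting your eyes. Spots big enough to see seem to need a cargo that binds to itself and ties fibrils together. A monomer can cluster invisibly. Those packed fluorophores still exchange energy, though, and that lowers anisotropy. An even glow with lowered anisotropy therefore suggests tiny clusters, which you confirm by pelleting. With unchanged anisotropy, go back to position and expression. And if you need visible granules, supply a tagged tetramer as a scaffold.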